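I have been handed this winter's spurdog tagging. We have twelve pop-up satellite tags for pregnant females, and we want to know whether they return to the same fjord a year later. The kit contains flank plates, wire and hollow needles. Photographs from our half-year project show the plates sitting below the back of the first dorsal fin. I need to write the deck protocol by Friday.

My first thought was to copy the photographs and change the release date. But holding for half a year does not show that a mount will hold for twelve months. The muscle back there is thin, and wires can creep through it, dropping tags around month six or seven. I would miss the return entirely.

So I need the very spot I would instinctively avoid: the cartilage at the base of the first dorsal spine. I will slide both padded plates forward until their front holes cover it, then push the front needle straight across where the spine begins. It should feel firmer than muscle. The second needle goes parallel through muscle, one hole spacing back. Then I will thread the 0.8 mm stainless wires, secure the plates and leave just enough harness to clear the fin.

I have no established depth, so I must first dissect a female of matching size to find a path that misses the hard spine and vertebrae. The evidence is slim, so I will also record the cause of every early ending.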